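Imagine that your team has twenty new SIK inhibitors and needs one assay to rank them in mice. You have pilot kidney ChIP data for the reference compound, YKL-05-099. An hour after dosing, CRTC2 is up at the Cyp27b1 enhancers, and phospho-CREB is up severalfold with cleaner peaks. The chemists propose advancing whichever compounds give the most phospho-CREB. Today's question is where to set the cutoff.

Freeing CRTC2 should barely change CREB phosphorylation, so those peaks point upstream. YKL-05-099 can raise circulating parathyroid hormone, or PTH, and your cutoff might reward hormone release. That rise is not seen everywhere, so check it. Follow PTH and its opponent FGF23 from half an hour to a day, including hours one and three. Compare a chemically unrelated inhibitor, such as SK-124. If it recruits CRTC2 while PTH and phospho-CREB rise only with the reference compound, phospho-CREB is probably reporting the hormone. In that case, rank by CRTC2.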